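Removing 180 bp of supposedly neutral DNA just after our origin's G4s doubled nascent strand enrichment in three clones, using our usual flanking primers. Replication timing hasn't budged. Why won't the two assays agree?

My first suspicion is that the deletion moved your amplicon closer to the G4s, where initiation is anchored. Even with kilobase-long nascent strands, signal can fall steeply with distance, so 180 bp could double your reading with no change in firing or timing. All three clones would share that effect. If your primers span the deletion, the shorter product may also amplify better.

Alternatively, firing really has increased. You removed about one nucleosome's worth of DNA, which could change nucleosome positioning and shift or strengthen initiation. Timing needn't follow, because it reflects when a much larger region replicates, including by forks from neighbouring origins. It is especially insensitive if the locus is already early.

To distinguish these, compare the constructs at the same distance from the last G4, within about 20 bp. If your usual amplicon lies beyond the deletion, keep it for the parent and use one 180 bp further out for the deletion clones. Run both pairs on all your existing preparations, among four or five amplicons across about 2 kb, including the undeleted side of the G4s. Normalise each to that clone's genomic DNA and an endogenous origin, and plot against distance from the last G4 in each construct. Overlapping profiles point to geometry, whereas a rise at several matched distances supports more firing. If the peak shifts or broadens, don't rank the origins from one amplicon. Check that the background locus hasn't simply dropped.

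If the increase holds, confirm that it disappears with RNase treatment before lambda exonuclease, since G4s resist digestion. Then replace the 180 bp with unrelated DNA of the same length and similar GC content. A return to normal implicates spacing, while a persistently high signal suggests you removed an inhibitory sequence.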